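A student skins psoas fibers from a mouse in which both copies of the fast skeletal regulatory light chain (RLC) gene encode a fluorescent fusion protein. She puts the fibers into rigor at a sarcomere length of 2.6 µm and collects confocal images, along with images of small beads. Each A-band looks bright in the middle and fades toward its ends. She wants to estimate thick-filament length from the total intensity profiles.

The label is genetically encoded, so it was already on the myosin before these fibers entered rigor.

**Question 1. Does she need to expect extra label near the filament center?**

No. That concern arises when labeled protein is partially exchanged into muscle in rigor. Incoming subunits then tend to settle outside filament overlap, apparently because easy access matters more than any loosening of RLC by cross-bridge strain. At about 2.6 µm, this enriches RLC in the proximal P-zone and troponin C in the I-band, although findings vary among laboratories and need checking in each preparation. Her label never had to diffuse into a rigor lattice. The ordinary assumption of equal labeling per myosin head is appropriate.

**Question 2. How should she obtain filament length?**

She should fit the usual uniform model. First, she measures the point spread function (PSF) from the beads. Next, she subtracts background, extracts profiles along well-aligned sarcomeres, centers them on their M-lines and averages them. She then defines a density ρ that is constant along both head-bearing arms and zero in the central bare zone and beyond the tips. Finally, she fits I = a(PSF ⊗ ρ) + b, where ⊗ means convolution, a scales the brightness and b is residual background. The tip positions are free parameters, and their separation estimates filament length, which should be near 1.6 µm.

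**Question 3. What explains the fading ends, and how can she check the fit?**

Optical blur is enough to explain them. A PSF several hundred nanometers wide softens the tips and can hide the bare zone, even when every head carries a label. She should inspect the residuals for systematic departures and confirm that separate fibers give similar lengths. If those routine checks pass, she reports the length and its variation between fibers, with no need for separate zonal densities.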